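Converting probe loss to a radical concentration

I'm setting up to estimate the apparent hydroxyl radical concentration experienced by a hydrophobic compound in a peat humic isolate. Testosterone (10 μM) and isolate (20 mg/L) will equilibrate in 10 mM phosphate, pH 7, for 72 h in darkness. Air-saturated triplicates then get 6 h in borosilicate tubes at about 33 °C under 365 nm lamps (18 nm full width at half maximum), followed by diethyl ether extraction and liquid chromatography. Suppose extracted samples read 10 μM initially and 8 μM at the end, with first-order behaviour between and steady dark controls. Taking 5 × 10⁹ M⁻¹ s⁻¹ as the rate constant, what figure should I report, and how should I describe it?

Your loss constant is ln(10/8) divided by 21,600 s, or 1.0 × 10⁻⁵ s⁻¹. The steady dark controls argue against wall losses or declining recovery, leaving the question of which photochemistry is responsible.

Direct photolysis deserves a thought because testosterone is an enone. However, its strong band lies near 245 nm, and its weak band around 300 nm has almost died away in water by your lamps' main output at 356–374 nm. Even halving your estimate would require that faint tail to destroy about 10% of the probe. That is unlikely, and an irradiated tube without isolate would document it.

Humic triplets or other radicals could also consume testosterone, especially any bound fraction. Your measurement cannot separate their contribution, which is why the word "apparent" matters.

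Dividing by your rate constant, report about 2 × 10⁻¹⁵ M. Describe it as the apparent steady-state hydroxyl radical concentration experienced by testosterone under these conditions, assuming that all loss is due to hydroxyl radicals reacting at 5 × 10⁹ M⁻¹ s⁻¹. It averages over dissolved and humic-associated probe and should not be presented as the bulk water concentration.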